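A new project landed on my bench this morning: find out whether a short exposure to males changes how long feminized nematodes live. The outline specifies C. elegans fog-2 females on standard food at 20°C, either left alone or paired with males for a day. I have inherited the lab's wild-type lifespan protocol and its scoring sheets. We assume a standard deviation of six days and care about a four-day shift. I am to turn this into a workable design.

These females have no sperm of their own, and that changes how they die. Left unmated, more than half can rupture at the vulva. Retained oocytes might be the reason, though that is untested. Hardly any are lost by wandering up the wall. Mating for a day makes rupture rare, but it keeps them reproducing as their egg-laying machinery ages, and roughly half end with larvae hatching inside. The wild-type protocol assumes that nearly everyone dies of old age, whereas I should count on 40–45% in both groups.

First I need the number of age-related deaths. For 80% power at a two-sided 5% level, it is 16 × (standard deviation / difference)², so 16 × (6/4)² gives 36 per group.

Next comes the big correction, dividing by retention. At 0.40 I need 90 females per group, and at a cautious 0.33 I need about 110. Unsuccessful matings come on top of that. Around three in ten can fail in hermaphrodites, so until I know our rate I will divide by 0.7 and pair about 130 females to obtain 90.

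Then I will amend the scoring sheets to capture the date and cause of each loss, with rupture defined in advance as gut protruding through the vulva. I will try them on a pilot and revise my numbers from it. The evidence behind these fractions is thin and labs do not all agree, so the pilot must cover the whole lifespan, including any late ruptures.

Finally, I will lay out losses by cause for each group. Even if both lose half, they will have been filtered differently. My lifespan estimates will apply only to females that escaped rupture and hatching, and I will say so. Censoring may not remove the bias, so I will also run the comparison treating both fates as deaths.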